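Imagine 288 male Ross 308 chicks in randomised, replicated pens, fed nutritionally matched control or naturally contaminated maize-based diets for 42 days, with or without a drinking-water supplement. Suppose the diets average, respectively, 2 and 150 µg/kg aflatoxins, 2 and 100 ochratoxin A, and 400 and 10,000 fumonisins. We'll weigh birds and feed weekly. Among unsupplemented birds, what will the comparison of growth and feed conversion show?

Let's put the diets side by side. We have 75 times the aflatoxin, 50 times the ochratoxin A and 25 times the fumonisins in the contaminated feed. Could background toxins in the control hide that contrast? They would have to depress growth themselves, and 2, 2 and 400 µg/kg are far below the levels expected to do so in broilers.

Next we ask what else the ordinary ingredients and handling do. A clay pellet binder or anticaking agent could adsorb aflatoxin, but none is specified, and it would capture the other toxins less effectively. Pelleting heat destroys little of any of them. The supplement travels in the water, so it won't carry over through the feed mixer. We have no evident route to losing the challenge.

The maize also brings mould damage, which can lower digestible energy and palatability. Nutritional matching limits that, and any remainder would probably widen the gap slightly.

That leaves us with the dose. Fumonisins at 10 mg/kg would do little to broiler growth alone, but 150 µg/kg aflatoxins with 100 µg/kg ochratoxin A for six weeks places a meaningful combined burden on liver, kidney and gut.

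We should therefore expect unsupplemented birds on contaminated feed to grow more slowly and need more feed per kilogram gained. As a rough estimate, final weight will be a few to ten percent lower and feed conversion ratio several percent higher, without dramatic mortality. The cumulative difference should be clearer than that in any single week.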